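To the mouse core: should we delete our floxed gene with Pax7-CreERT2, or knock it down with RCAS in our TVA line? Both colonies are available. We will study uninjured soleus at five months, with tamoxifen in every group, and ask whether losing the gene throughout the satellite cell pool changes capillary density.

Tamoxifen's side effects won't bias the comparison, since every group receives it. The choice does involve passing over a tool because its targets are in a state it disfavors, and such preferences often leave useful activity. Indeed, although RCAS favors dividing cells, three daily tail-vein doses of concentrated stock can label enough satellite cells in uninjured muscle to score a knockdown. Labs differ on this, so anyone depending on it should run a pilot.

But that helps only when the answer can be read from the labeled cells, and you need loss throughout the pool. Even with good labeling, untransduced neighbors could go on supporting the capillaries. Whether RCAS works in your hands therefore can't change the choice. Use the conditional knockout with your usual littermate controls; no viral pilot is needed.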